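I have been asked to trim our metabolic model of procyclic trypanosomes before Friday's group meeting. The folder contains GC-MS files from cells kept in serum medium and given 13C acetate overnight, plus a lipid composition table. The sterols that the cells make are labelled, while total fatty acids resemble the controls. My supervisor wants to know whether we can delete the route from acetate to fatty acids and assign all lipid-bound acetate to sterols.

Deleting that route sets its flux to zero, so I need to know how much flux these files could conceal. They report a fraction of each pool. Fatty acids outweigh sterols severalfold, and much of that material may come from serum. An input matching the sterol input could be diluted until I cannot distinguish it from natural 13C.

I'll test that by dividing the tracer carbon found in sterols by total fatty acid carbon. If the answer is near the control scatter, these data cannot exclude an even split. Multiplying the insignificant excess by pool size would just scale up noise. I can only use the detection limit to set a ceiling.

For a real constraint, I need [1-14C]acetate fed in the same medium, with fatty acid methyl esters and sterols separated by TLC. Each band's dpm, divided by dpm per nmol of medium acetate, hours and cell number, gives retained acetate. That omits other precursors and lost carbon, which I must note in the model. Meanwhile, the route stays in.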